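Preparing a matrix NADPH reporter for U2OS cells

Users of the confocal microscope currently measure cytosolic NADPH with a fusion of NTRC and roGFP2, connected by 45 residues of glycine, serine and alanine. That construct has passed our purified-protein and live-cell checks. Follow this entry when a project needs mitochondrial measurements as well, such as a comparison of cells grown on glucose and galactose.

1. Design the main construct as COX8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. The shortening matters most: our usual linker can block mitochondrial accumulation, while 30 residues allows it and preserves sensing.
2. Order a 45-residue counterpart with the identical presequence, because this guidance rests on qualitative evidence from two linkers in one sensor. Do not rely on stronger presequences or altered linker compositions, which are untested.
3. Compare each with a mitochondrial stain. Cytosolic haze suggests failed import, but dark cells may reflect low expression or degradation. Use protease protection when matrix localization needs proof.
4. Confirm sensing by adding NADPH to purified dimer and altering NADPH supply in cells. The monomer does not respond.
5. Replace all four NTRC active-site cysteines with serines for a control, retaining the chosen linker. This mutant still reacts to dithiothreitol and peroxide, so neither reagent validates sensing.
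6. Fully reduce and oxidize the mitochondrial sensor to calibrate its 405/488 nm ratio. Record untreated cells in parallel, since nutrient-poor buffer can cause oxidative drift.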